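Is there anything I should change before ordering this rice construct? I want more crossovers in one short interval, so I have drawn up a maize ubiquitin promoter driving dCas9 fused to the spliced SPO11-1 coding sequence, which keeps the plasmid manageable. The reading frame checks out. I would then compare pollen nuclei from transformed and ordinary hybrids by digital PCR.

Change two things. First, put the introns back. Even in frame, the spliced version should not be expected to work under that promoter. Order the genomic sequence and show that homozygous spo11-1 mutants carrying your fusion set seed, using dCas9 alone as the negative control.

Second, type a blend of both parents' pollen in every run. It contains no real recombinants, so it reveals miscalls, which can match your signal. Calculate (transformed − blend)/(ordinary − blend) from the rates. Success differs between labs, so verify any gain in offspring.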